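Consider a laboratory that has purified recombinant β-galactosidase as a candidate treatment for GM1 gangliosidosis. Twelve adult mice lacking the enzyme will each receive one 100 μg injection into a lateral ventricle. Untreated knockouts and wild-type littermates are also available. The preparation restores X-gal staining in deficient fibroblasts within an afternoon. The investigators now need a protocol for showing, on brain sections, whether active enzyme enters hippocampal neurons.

The most consequential choice is the interval between injection and collection, which should be at least 48 hours. Fast uptake in culture, rapid turnover of cerebrospinal fluid and early detection in bulk tissue all make a next-day harvest seem reasonable, but none measures accumulation in neurons. During the first day, staining lies mainly around blood vessels, so a successful delivery can look like a failure. The reason for the lag is not established.

First, assign the main group, here perhaps eight mice, to 48 hours. Collect the other four at 72 to 96 hours as a precaution against slower arrival. First-day samples are worthwhile only for studying route or onset.

Second, estimate what waiting costs. The fraction of internalized activity left after time t is 2^(−t/H), where H is the intracellular half-life. The fibroblast value of about nine days gives 86% at two days and 73% at four. Neurons may differ, but a modest loss is preferable to missing the signal altogether.

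Third, stain all groups together and score neuronal layers, including CA3, separately from vessels. Wild-type sections define the neuronal pattern, and untreated knockouts define background. If only vessels stain, collect later before altering the dose or concluding that uptake failed.

Finally, run a Western blot on spare tissue. Lysosomal cleavage shortens the precursor by about 20 kDa, so a predominance of the smaller form supports arrival in lysosomes, although it does not identify the cell type.

The evidence for this schedule is qualitative and limited to one enzyme, dose and region. The peak and duration are unknown, the later window is an extrapolation, and more sensitive methods might detect uptake sooner. A different enzyme, species or route requires a pilot spanning several days.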